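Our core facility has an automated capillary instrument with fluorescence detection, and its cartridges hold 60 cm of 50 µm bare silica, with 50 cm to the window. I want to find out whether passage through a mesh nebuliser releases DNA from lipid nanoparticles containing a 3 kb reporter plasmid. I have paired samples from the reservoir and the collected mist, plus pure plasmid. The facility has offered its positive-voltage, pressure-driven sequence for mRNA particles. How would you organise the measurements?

Have the facility switch to negative voltage in a neutrally coated capillary before running any of your samples. With electroosmotic flow suppressed and polarity reversed, escaped plasmid reaches the window well before the particles. Their existing sequence separates free mRNA, but leaves plasmid overlapping the dye-stained particles, so real leakage could go unseen.

1. Condition the cartridge with dynamic neutral coating solution in place of NaOH. Allow about 90 seconds, scaled from one minute for a 40 cm capillary.
2. Introduce running buffer made of 25 mM Tris at pH 8.0 and 1:10,000 SYBR Green.
3. Supplement each sample with a tenth of its volume of 1:100 dye. Inject at 1 psi for 15 seconds, equivalent to 10 seconds at 40 cm.
4. Begin at −15 kV with 0.9 psi forward. This reproduces the field and flow of −10 kV and 0.6 psi at 40 cm. Use 488 nm excitation and 520 nm emission.
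5. Look for free DNA at roughly 3–5 minutes and particles at roughly 7–13. These times are estimates for your longer path. Tune the voltage-to-pressure ratio if the gap is narrow.
6. Add known amounts of plasmid to intact particles and confirm a proportional rise in the leading peak.
7. Before staining another set of aliquots, incubate them in 10–50% propanol for ten minutes at room temperature. Use a concentration beyond which the leading peak gains no further DNA.
8. Read intact and disrupted aliquots against their own matrix-matched plasmid curves, since shielding makes area percentages misleading. Allow for dilution, compute percent free as 100 × free / total, and subtract the reservoir value from its paired mist value.

Support for this separation is still narrow, so establish recovery, linearity and detection limits on your cartridge. Released DNA with lipid attached may count as free, and these runs will reveal little about changes among particle subpopulations.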